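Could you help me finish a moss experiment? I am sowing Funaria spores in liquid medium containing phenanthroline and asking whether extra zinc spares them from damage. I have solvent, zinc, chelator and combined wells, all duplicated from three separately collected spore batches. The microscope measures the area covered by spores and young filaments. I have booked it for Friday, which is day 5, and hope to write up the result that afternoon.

The standard move would be to compare Friday's coverage and stop, but that scores a living, stalled spore much like a dead one. Zinc could preserve many spores without producing a single filament while the chelator is present.

Take Friday's images, then move every treatment into ordinary medium with no phenanthroline or supplemental zinc. Collect floating spores by gentle centrifugation, return them, and check that they are still there. The chelator-only wells need precisely the same handling, since they show how much recovery happens without help.

Book the microscope again for Tuesday, or later if your controls germinate slowly. Keep the settings fixed and confirm that any new area is filaments. For both dates, calculate combined coverage minus chelator-only coverage within each batch.

A consistent gap that opens only after the change means zinc preserved the capacity to recover. Increase the chelator if both groups rebound equally, and reduce it if neither does. This timing is borrowed from limited chytrid evidence, so treat your first moss run as a pilot.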